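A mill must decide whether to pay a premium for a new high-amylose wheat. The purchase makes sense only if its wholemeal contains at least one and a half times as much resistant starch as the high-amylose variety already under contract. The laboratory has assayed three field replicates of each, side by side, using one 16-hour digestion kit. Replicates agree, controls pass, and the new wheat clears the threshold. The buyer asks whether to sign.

**Do these results justify the premium?**

They do not yet. Changing the pancreatic α-amylase lot can double wholemeal readings, and flours shift unequally, so even a side-by-side advantage may nearly vanish.

**Why are passing controls insufficient?**

Controls and purified starch can stay steady while wholemeal shifts. How often this happens is unknown.

**What should the laboratory do?**

It should reassay both wholemeals together with a second lot, changing nothing else, and report each lot's dry-weight ratio with confidence limits. It should recommend signing only if both support the threshold.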